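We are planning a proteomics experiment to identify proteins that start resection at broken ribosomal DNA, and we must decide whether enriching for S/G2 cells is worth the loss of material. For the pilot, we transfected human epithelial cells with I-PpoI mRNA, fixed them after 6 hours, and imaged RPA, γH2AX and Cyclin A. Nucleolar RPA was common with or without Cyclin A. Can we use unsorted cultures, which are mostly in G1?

The pilot was fixed at 6 hours, late enough for G1 cells to have gained RPA too. The way to decide follows from how that signal builds up.

A cell scores positive once it has been cut and has resected enough DNA. S/G2 cells get there within about 2 hours, whereas G1 cells begin at about 4, perhaps because recutting keeps breaks present, although that explanation is untested. An image taken after both onsets cannot reveal the gap.

So fix at 0, 1, 2, 4 and 6 hours, check for comparable γH2AX in both groups, and set the RPA threshold with inactive nuclease. Counting foci in and around nucleoli, calculate each group's f = RPA-positive damaged cells / all damaged cells.

If w is the S/G2 share of damaged cells, the resecting share in an unsorted sample is:

w × f(S/G2) + (1 − w) × f(G1).

Evaluate this when both groups are damaged and S/G2 RPA first exceeds background, since timing varies between lines. If f(G1) is then near zero, G1 cells mainly dilute the event you want, so enrich for S/G2 and harvest early.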